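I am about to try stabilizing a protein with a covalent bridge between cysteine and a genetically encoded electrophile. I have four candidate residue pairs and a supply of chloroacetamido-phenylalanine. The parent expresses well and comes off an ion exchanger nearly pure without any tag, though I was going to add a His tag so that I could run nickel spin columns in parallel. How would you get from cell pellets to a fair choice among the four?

Leave the tag off, since you already have an easy alternative. Until a staple closes, its two reactive groups can join separate chains. In myoglobin, the tagged nickel route can give enough oligomer to make a good pair look like a failure. That finding is qualitative and unexplained, and may not extend to your protein, but the risk is cheap to avoid. I would test tagged material first only if untagged purification needed real development.

Express all four with 2 mM chloroacetamido-phenylalanine in the culture, and follow your parent's ion exchange procedure. If the protein tolerates it, hold part of each pool overnight near pH 8.5 and compare it with the rest, because this might complete stapling or might add dimer.

Look for the 36 Da loss that marks closure. Also run reducing and nonreducing gels beside the parent, as a spectrum can miss dimers. If linked chains survive reduction, recover the monomer by gel filtration before writing off that pair. Then choose among the fully stapled monomers by stability and activity.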